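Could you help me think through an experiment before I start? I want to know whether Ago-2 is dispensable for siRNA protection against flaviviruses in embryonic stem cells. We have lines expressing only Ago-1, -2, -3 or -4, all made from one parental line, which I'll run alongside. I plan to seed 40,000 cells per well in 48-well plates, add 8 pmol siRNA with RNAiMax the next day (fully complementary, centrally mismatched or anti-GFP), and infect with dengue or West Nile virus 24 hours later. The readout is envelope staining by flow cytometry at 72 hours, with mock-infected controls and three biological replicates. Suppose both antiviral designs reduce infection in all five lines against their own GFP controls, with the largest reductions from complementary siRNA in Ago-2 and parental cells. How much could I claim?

The obvious reading would be that Ago-2 is dispensable for protection in these cells. Three lines lacking it would still respond, and the centrally mismatched duplex, which supports little or no slicing, would point the same way.

Could unequal transfection undo that? Even lines from one parent can take up different amounts of siRNA, which could shift the size of their responses. However, each is compared with its own GFP control, and better delivery cannot supply a missing protein. If Ago-2 were essential, lines lacking it would show no sequence-specific protection however much they took up. Delivery would matter for a fine ranking of Argonaute potency, but your question doesn't need one.

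The reading therefore holds. You could claim that Ago-2 is not required for siRNA protection against dengue or West Nile virus under these conditions, and that any one of the four Argonautes is sufficient. You could add that protection was strongest with complementary siRNA and Ago-2 present, consistent with slicing giving an extra benefit.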